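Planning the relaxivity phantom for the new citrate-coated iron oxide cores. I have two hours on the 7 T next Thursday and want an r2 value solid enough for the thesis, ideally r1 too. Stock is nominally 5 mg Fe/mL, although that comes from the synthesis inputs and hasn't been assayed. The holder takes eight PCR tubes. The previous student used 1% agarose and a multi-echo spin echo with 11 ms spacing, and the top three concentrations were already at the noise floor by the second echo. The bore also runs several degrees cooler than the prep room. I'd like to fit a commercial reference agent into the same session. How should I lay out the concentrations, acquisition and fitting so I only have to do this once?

Assay the iron first by ICP or ferrozine after complete acid digestion, because concentration error passes straight into relaxivity. I'd use one blank, four core concentrations (0.025, 0.05, 0.1 and 0.2 mM Fe) and three of a reference such as ferumoxytol (0.05, 0.1 and 0.2 mM). Your stock is nominally 90 mM, so make an intermediate dilution. Even at an r2 of 300 per mM per second, the shortest T2 is about 15 ms.

Use one batch of 1% agarose throughout, mixing at about 45 °C without bubbles. Surround the tubes with water or gel to reduce susceptibility artifacts. Equilibrate at bore temperature for an hour beforehand and log the temperature. Bring a fourfold more dilute set as insurance.

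Spend 20 minutes on setup, shimming and a quick decay check. Allow 25 for a single-slice multi-echo spin echo with 6 to 7 ms spacing, 32 to 48 echoes and TR of 5 seconds. Then give 50 to inversion recovery RARE, with eight inversion times from 50 to 8000 ms and TR of 15 seconds.

Fit central ROIs, dropping the first echo and any below three times the noise, and use a three-parameter magnitude fit for T1. Regress rates against measured iron with a free intercept, reporting confidence intervals. Fit T2 during the T1 scan, while there's time to repeat it.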